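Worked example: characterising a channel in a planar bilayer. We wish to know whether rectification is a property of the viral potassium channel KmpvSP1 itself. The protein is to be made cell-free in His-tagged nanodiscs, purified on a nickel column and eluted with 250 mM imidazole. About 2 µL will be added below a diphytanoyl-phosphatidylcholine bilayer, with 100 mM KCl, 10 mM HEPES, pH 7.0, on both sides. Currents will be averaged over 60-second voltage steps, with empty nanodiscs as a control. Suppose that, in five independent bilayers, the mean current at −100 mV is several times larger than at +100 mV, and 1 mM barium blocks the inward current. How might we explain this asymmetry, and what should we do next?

Let's list what touches the channel and ask whether any of it could make current flow better one way. We have no cellular polyamines or added magnesium, and symmetrical KCl gives equal driving forces at ±100 mV.

The eluate is our one-sided addition. Imidazole is partly protonated at pH 7 and could act as a blocker, perhaps accompanied by leached nickel. But 2 µL in a chamber of roughly 1 mL leaves about 0.5 mM imidazole, only around half of it charged, and far less nickel. To remove most of the current against 100 mM potassium, either would need to be a fairly potent blocker. That is unlikely, and perfusion tests it easily.

What about HEPES or trace divalent ions? They are on both sides, although an asymmetric pore could still be blocked from one end. HEPES is bulky and zwitterionic or anionic, making it a poor candidate for a potassium pore. Contaminating metals should be around micromolar or below, so we would need an unusually tight site. Empty discs cannot exclude this, but nothing here points to it.

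Could the lipid or scaffold be responsible? The bilayer is symmetric and neutral, and silent empty discs together with barium block would assign the current to the channel. Randomly oriented channels would tend to cancel rectification, so the same polarity in five bilayers suggests preferential insertion.

Our best explanation is therefore intrinsic inward rectification, most likely from voltage-dependent gating. Next we should record single channels and separate unitary current from open probability. A roughly linear open-channel current with fewer openings at positive voltage would show gating, while smaller apparent openings could mean fast flicker or asymmetric permeation. We can confirm by perfusing with fresh solution containing another buffer and about 1 mM EDTA, without barium, and we should expect the rectification to persist.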